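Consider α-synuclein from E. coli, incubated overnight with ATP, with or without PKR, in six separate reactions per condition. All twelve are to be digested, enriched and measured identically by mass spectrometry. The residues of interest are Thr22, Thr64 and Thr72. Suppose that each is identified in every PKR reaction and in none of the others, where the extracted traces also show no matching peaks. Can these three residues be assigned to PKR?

Write a phosphopeptide's signal as S = B + K, where B is what appears without kinase and K is what adding the kinase contributes. An identification shows only that S was detectable. It implies K > 0 only if B cannot account for it.

For this substrate, B matters at about half the sites found with PKR, and those sites are detected intermittently. Other labs' results vary, so B must be checked in one's own batch with replicated ATP-only reactions. A site detected with probability p is missed in n independent controls with probability (1 − p)^n, which makes occasional detection with kinase weak evidence.

The three threonines behave differently. If PKR contributed nothing, p would be the same in both conditions, and six hits alongside six misses would have probability p^6 × (1 − p)^6. This is greatest at p = 1/2, where it is only 1 in 4,096. The empty traces also exclude a control peak that merely went unidentified.

Thus B is negligible at these residues, and the ordinary reading holds. Assign Thr22, Thr64 and Thr72 to the PKR preparation.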